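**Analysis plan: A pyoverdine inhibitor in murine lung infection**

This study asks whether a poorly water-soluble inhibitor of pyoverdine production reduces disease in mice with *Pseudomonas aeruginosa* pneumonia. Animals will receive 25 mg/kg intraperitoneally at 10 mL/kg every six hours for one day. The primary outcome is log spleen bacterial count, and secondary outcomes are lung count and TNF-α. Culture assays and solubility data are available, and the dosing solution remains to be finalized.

**Formulation.** Biological inactivity will determine vehicle selection. DMSO/PEG400 is excluded because customary PEG400 levels inhibit the pathogen, and a 5%/40% mixture can decrease organ counts and inflammation at distant sites. A drug-versus-vehicle contrast would then understate efficacy, with no statistical remedy, while a drug-versus-saline contrast would overstate it. We will instead prepare 2.5 mg/mL (25 mg/kg ÷ 10 mL/kg) in 10–20% w/v aqueous hydroxypropyl-β-cyclodextrin, sterile-filtered and checked for pH, tonicity, content and stability.

**Qualification.** Existing animal evidence concerns a single burn model and does not validate cyclodextrin. Each excipient and the whole vehicle will therefore be examined for growth delay against medium of equal nutrient content. Infected mice will then receive vehicle or equal-volume saline by the study route and schedule. For each outcome, the shift must fall within a prespecified margin well below the expected drug effect, or we will reformulate.

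**Comparisons.** The main study will have saline, vehicle and drug arms. Drug minus vehicle will estimate efficacy. Vehicle minus saline will be reported beside it, with confidence intervals, to expose any remaining masking.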